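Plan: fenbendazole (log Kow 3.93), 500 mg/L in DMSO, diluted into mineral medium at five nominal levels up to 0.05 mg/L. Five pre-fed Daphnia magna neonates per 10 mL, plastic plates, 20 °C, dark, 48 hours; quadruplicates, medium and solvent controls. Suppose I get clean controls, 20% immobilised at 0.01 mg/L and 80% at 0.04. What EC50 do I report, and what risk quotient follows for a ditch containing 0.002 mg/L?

Responses of 20% and 80% are symmetric about 50%, so the EC50 is near their geometric mean, 0.02 mg/L. Fit all five levels for confidence limits. DMSO reaches only 0.01%, with clean controls.

Fenbendazole is hydrophobic enough to sorb to plastic, so actual exposure may be below nominal, by an amount only analysis of the wells would establish. Could that change the verdict? The usual acute assessment factor of 1000 gives a predicted no-effect concentration of 0.00002 mg/L, already a hundredth of the ditch level. Losses would only widen that gap.

Report an EC50 of about 0.02 mg/L, labelled nominal, and a risk quotient of about 100, possibly higher, indicating risk.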